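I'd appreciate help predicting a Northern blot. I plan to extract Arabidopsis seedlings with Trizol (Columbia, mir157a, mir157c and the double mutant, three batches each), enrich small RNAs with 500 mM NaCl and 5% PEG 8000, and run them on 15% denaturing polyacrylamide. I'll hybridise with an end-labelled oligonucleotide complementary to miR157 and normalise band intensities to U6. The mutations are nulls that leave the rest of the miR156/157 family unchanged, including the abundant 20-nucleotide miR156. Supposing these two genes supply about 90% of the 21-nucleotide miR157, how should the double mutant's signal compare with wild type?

Let's start with the arithmetic: removing 90% of miR157 leaves 10%, provided our probe sees only miR157. Now we line up the two sequences. Apart from an extra 5′ nucleotide, miR157 differs from miR156 at only about two internal positions. Those mismatches weaken binding, but the mild conditions usual for small-RNA blots often let some through, and miR156 is abundant and unchanged in every lane.

How much would matter? Our true residual is only a tenth of wild type, so cross-hybridisation worth just a tenth of the wild-type miR157 signal nearly doubles the apparent remainder. That is quite plausible here. If miR156 supplied a quarter of the total wild-type signal, as an illustration, we would see 25% plus 7.5%, or about a third, in the double mutant. Normalising to U6 cannot remove that background.

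We do have size on our side. A long, well-run 15% gel can separate 20 from 21 nucleotides, although a short run or heavy exposure will merge the bands.

So we should expect the double mutant's total signal to be clearly reduced but above 10% of wild type, with the exact level depending on stringency. If the bands resolve, the 21-nucleotide band should fall to roughly a tenth, while a 20-nucleotide miR156 band persists in all genotypes. We should quantify the upper band alone, and run synthetic miR156 and miR157 alongside to confirm separation, measure cross-reaction and set the washes.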